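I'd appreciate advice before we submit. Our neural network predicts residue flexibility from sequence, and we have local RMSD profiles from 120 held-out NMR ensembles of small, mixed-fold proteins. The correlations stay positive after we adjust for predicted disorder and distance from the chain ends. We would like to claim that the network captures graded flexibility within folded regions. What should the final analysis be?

A mere loop detector could survive both adjustments, so make one your opponent. Convert sequence-predicted secondary structure into helix = 1, strand = 2 and coil = 3. Within each protein, take the Spearman correlation of that profile with RMSD, averaging tied ranks, and subtract it from your network's correlation. Claim added skill only if the median difference is positive and a Wilcoxon signed-rank test supports it. For scale, also score CABSflex runs started from one experimental model per protein. Even with a known structure, expect only about 0.7.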